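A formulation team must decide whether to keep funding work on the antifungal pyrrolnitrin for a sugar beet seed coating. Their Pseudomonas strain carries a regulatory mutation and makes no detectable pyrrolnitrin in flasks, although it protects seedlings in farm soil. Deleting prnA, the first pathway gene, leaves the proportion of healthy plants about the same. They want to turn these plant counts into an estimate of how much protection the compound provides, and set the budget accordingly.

The estimate depends on what each deletion removes. Let I be the rate at which a cell makes its own intermediate, E the rate at which it imports that intermediate, and f the fraction that downstream enzymes convert. As simple bookkeeping, production is

P = f × (I + E).

In a flask without precursor, E is zero. A regulatory mutation that silences I then gives P = 0 even when f is substantial. In soil, the same strain makes f × E. Deleting prnA sets I to zero, which again leaves f × E. The strains can therefore protect equally however much the compound matters, and more replicates will only confirm their equality. Removing production requires f = 0, which leads to these steps.

1. Mark the stable intermediates that might enter the cell. The last is aminopyrrolnitrin, which PrnD converts to pyrrolnitrin.
2. Delete prnD in frame in the same regulatory background. Compare the parent, prnA and prnD strains in farm soil.
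3. Test f by growing each with and without a noninhibitory dose of intermediate. Include solvent and intermediate-only controls, and measure both inhibition and pyrrolnitrin by HPLC.
4. Read the tests together. If only prnD loss weakens protection, and feeding rescues the other two strains but not that one, external supply is probable. If both deletions weaken it, internal synthesis is likely. If neither does, the compound is probably dispensable in this soil.
5. Complement prnD, compare colonization, and assay the soil for intermediate and product. Any cross-feeding donor must be unable to make pyrrolnitrin.

If these checks hold, estimate the contribution as the healthy proportion with the parent minus that with the prnD mutant, with a confidence interval. Base the budget on that difference. Evidence for this kind of bypass in soil is thin and comes from another pathway, so E may prove to be zero here.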